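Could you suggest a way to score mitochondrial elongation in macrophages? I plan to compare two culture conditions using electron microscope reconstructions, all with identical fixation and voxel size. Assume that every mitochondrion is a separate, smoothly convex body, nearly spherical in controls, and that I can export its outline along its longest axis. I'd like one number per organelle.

Most people would worry about unequal pixel sizes distorting perimeters, but yours match.

The more interesting issue is that a single number for an outline can lump together objects with different origins. Starting from spheres, form factor rises with elongation, but also with buds, waists or touching fragments, which is probably why fragmenting macrophage mitochondria can appear to be fusing.

That confusion needs such shapes to be among the objects scored. Yours are individually resolved and convex, so they have no necks and include no merged neighbours. A smooth, convex body that departs from roundness is showing just the stretching that you want to measure.

Use ordinary form factor, perimeter²/(4π × area). Average it within each independent culture, compare conditions, and read higher values as more elongated.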